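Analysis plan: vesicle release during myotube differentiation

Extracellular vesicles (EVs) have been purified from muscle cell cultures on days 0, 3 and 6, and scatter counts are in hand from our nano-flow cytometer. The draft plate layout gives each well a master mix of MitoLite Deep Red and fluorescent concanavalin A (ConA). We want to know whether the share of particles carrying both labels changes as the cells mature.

A particle counts as positive only if its label is detectable, and one dye can suppress another despite having a different target. Co-incubation with ConA can nearly abolish MitoLite detection, hiding double positives too. We will therefore replace the master mix with separate additions.

EVs will receive MitoLite for about one hour in the dark at room temperature, then ConA, without washing, for another hour. That first interval is a starting guess.

Before the time course, we will split one preparation into replicate unstained, single-stained, simultaneous and sequential wells, matching volumes, dye concentrations and exposure times. For each channel, positive fraction will be fluorescent concentration divided by scatter concentration. Retention will be the dual-stained fraction divided by the single-stained fraction. Losses beyond replicate variation will prompt a longer first incubation or less ConA.

We will report each day's double positives against each channel separately. The evidence comes from particle tracking in one laboratory, so these controls must establish the size of the effect on our cytometer.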